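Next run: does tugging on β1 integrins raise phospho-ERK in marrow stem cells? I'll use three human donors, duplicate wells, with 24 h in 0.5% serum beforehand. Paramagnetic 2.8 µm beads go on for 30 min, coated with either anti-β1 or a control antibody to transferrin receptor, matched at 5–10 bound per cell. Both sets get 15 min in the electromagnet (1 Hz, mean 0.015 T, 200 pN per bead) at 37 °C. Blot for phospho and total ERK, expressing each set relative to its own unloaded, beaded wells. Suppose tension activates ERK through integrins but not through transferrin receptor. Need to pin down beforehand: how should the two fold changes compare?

Each fold change compares beaded cells in the magnet with identically beaded cells outside it. Bead binding is therefore present in both numerator and denominator, while force, field and any coil warming appear only in the numerator.

The field could conceivably stimulate ERK by itself. However, 15 mT at 1 Hz induces electric fields of only roughly a millivolt per meter or less across a well, making it a weak stimulus beside 200 pN on each of several adhesions. More decisively, the transferrin receptor cells receive the same field and warming with the same bead load. A shared effect would lift both fold changes, and could not readily create a gap between them. It would hide the integrin response only by driving ERK close to its ceiling, which is unlikely.

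The two baselines do differ, because anti-β1 beads cluster integrins and can activate ERK without pulling. Normalizing to unloaded, beaded wells prevents this from being credited to force, but a raised denominator can shrink the fold change. For illustration, adding two units of signal gives threefold over a baseline of one and twofold over a baseline of two. Erasing the response would require near saturation by binding alone. That is improbable with 5–10 small beads on a large, serum-starved cell, about 45 minutes after their addition, and running both unloaded samples on the same blot will show the size of the offset.

Under the stated supposition, the anti-β1 fold change should be above one and larger than the transferrin receptor fold change, which should be near one. Roughly 1.5- to 3-fold for anti-β1 would be plausible, although the design does not fix the magnitude. The comparison to specify beforehand is the ratio of the two fold changes within each donor, with a value consistently above one supporting integrin-specific activation by force.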